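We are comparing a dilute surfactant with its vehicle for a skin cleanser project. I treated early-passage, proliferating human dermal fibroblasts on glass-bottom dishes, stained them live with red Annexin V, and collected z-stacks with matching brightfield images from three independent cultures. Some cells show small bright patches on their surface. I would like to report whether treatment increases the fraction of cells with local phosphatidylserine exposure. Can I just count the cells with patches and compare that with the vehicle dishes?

Yes, you can. Counting every patch misleads in budding yeast, where old division sites, called bud scars, bind Annexin V and have to be identified with a chitin stain. Your cells are human fibroblasts, which have no bud scars, so the ordinary comparison is appropriate and your existing images will do.

1. Confirm that treated and vehicle dishes had the same calcium-containing binding buffer, staining time, washes and microscope settings.
2. Code the file names so that the scorer does not know the treatment. Select cells in brightfield, which keeps bright fluorescence from influencing the choice.
3. Define a patch by a minimum size and an intensity above local background. Fix those criteria before scoring and apply them to every dish.
4. Go through the complete stack for each cell, and call it positive if it has at least one surface patch, wherever that patch lies.
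5. Record lysed or uniformly stained cells as a separate class, since they may be dead or dying. Note any obvious cell loss from treated dishes as well.
6. Work out 100 × (cells with at least one patch) / (all cells scored) for each dish.
7. Take the treated-minus-vehicle difference within each culture. Show all three pairs and give the mean difference with its confidence interval. The cultures are your replicates, however many cells you count.

The vehicle dishes account for background from handling and from the cells themselves. Fibroblasts that have reached replicative senescence can show Annexin V spots without deliberate injury, but yours are young and dividing, so a matched control is sufficient.

Describe the outcome just as you proposed, as the fraction of cells with local phosphatidylserine exposure at the time of staining. A consistent rise over vehicle supports the conclusion that the surfactant increases it.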